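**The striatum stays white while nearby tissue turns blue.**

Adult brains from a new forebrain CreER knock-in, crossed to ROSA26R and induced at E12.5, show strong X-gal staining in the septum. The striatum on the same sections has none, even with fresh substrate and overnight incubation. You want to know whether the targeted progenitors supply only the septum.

White tissue cannot establish that, because staining needs both progenitor recombination and continued reporter expression.

**Check recombination first.** With suitable drivers, ROSA26R marks most adult forebrain neurons, including striatal projection neurons. Confirm that CreER is active before those neurons are born, remove any neomycin cassette, and try pulses on consecutive days. Each marks cells about 12 to 48 hours afterward.

**If absence matters, test the reporter.** Experience varies among labs. Qualitative evidence suggests that ROSA26R overlooks some Fgf8-CreER and Fgf17-CreER descendants, even in late embryos, for unknown reasons. Check your own line by crossing it separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons but omits progenitors. Match age, tamoxifen and section levels. Striatal signal unique to Tau suggests a false negative.

**Identify any new label.** Co-stain for subtypes at about six weeks, and investigate surprises with uninduced controls and Cre in situ hybridization.

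**If you stop at ROSA26R, limit the claim.** Say that this driver, induction day and reporter revealed no striatal contribution.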